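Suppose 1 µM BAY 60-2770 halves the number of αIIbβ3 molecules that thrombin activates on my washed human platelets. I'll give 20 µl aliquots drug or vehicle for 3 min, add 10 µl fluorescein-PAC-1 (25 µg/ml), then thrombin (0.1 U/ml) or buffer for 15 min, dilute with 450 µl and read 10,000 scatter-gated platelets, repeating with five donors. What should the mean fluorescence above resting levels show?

The first thing I notice is that PAC-1 is an IgM that recognises the activated conformation of αIIbβ3, and you have it present when the thrombin goes in. That is helpful, because it can bind as the sites appear, before much secreted fibrinogen competes for them. You are using roughly 8 µg/ml before the thrombin addition, which is a reasonable staining concentration, and it is the same in every tube. Bound fluorescence should therefore track the number of activated integrins fairly well.

Since you dilute without washing, I do wonder about nonspecific sticking. Subtracting the resting signal removes autofluorescence and baseline sticking, but would leave any extra that comes with stimulation or the drug. Could that be large enough to matter? Thrombin at 0.1 U/ml strongly activates washed platelets, which carry tens of thousands of these integrins each, so specific binding is normally many times the background. The platelet's Fc receptor binds IgG, which gives an IgM no obvious route there, and I see no reason for 1 µM of this drug to make the surface appreciably stickier. Your roughly fifteenfold dilution also lowers free antibody before reading.

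As a rough illustration, suppose a tenth of the thrombin-induced increase were nonspecific and entirely unaffected by the drug. Halving the specific part would leave 55% of the vehicle response instead of 50%. That is probably smaller than your variation between donors, so it doesn't change my prediction.

I would take the arithmetic mean fluorescence on a linear scale, subtract the matching buffer value for each treatment, and compare within each donor. Resting samples should be low and similar, and the thrombin-induced rise with BAY 60-2770 should be about half that with vehicle. If vehicle goes from 10 to 210 units, for example, expect the treated platelets to go from about 10 to 110.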